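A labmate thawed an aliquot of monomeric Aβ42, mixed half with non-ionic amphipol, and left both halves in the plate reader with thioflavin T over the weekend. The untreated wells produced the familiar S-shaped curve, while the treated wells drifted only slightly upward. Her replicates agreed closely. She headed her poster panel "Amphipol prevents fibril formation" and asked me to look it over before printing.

The amphipol went in while the peptide was still monomeric. Such mixtures can fill with fibrils while staying dim, possibly because polymer coats the fibrils and obstructs the dye. Her curve would look almost the same for fibril-free oligomers transferred from detergent into amphipol, and close replicates cannot settle which state she has.

She should compare equally aged treated and untreated samples by negative-stain electron microscopy, viewing several fields and including polymer alone. Abundant fibrils in the treated sample would overturn her claim. Until she has looked, the heading should read "Amphipol reduces thioflavin T fluorescence."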